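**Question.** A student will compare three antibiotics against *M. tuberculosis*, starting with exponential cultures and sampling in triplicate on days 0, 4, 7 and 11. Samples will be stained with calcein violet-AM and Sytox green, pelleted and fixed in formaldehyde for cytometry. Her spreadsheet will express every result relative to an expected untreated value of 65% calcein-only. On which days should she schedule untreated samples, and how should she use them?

**Model answer.** Her denominator builds in a large processing loss that nobody has measured. Such discounts are often excessive, since whatever carries a signal may be tougher than the structure around it. Extracellular vesicle preparations given a short detergent treatment before labelling can, for unknown reasons, still light up cells almost fully, defeating their use as blanks.

She trusts formaldehyde to remove signal much as those experimenters trust detergent. Her early results would be inflated: a drug that lowered the calcein-only share to 65% would seem inert. Worse, a lone control on day 11 would appear to confirm her assumption.

Loading and fixation cause no such large loss. Healthy exponential cells read about 90–95% calcein-only and 0–5% Sytox-only. It is age that brings untreated cultures to 70–80% after a week and about 60% by day 11, mainly by making cells double-positive. She should therefore run untreated triplicates on all four days, place the Sytox boundary around the full live cluster of the stained day-0 control, and replace the constant with each day's measured, age-matched value.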